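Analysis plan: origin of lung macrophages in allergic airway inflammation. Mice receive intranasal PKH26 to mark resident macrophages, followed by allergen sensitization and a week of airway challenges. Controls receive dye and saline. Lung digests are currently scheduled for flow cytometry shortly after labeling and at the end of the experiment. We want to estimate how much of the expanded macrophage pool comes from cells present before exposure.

Neither harvest falls within the challenge week, when dendritic cells can briefly become PKH26-positive, possibly by engulfing labeled cells. Any that enter a macrophage gate inflate the resident estimate, although baseline, saline and endpoint samples may all look clean.

We will therefore harvest three or four labeled, allergen-exposed mice one day after the first challenge and again around the last. Each harvest will include labeled saline controls and an undyed, allergen-exposed mouse for autofluorescence. This timing rests on limited evidence, so one negative day is inconclusive.

Before viewing PKH26, we will separate dendritic cells from macrophages using CD64 and MerTK. We will report positive counts and fractions (positive cells divided by all gated cells) for dendritic cells, monocytes, eosinophils, neutrophils and both macrophage compartments. Negative monocytes and granulocytes cannot exclude transfer.

Intranasal dye can also label cells gated as interstitial macrophages, so each compartment will be judged against its own measured baseline.

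Specificity passes if non-macrophages remain near control levels during challenge. Otherwise, conclusions must survive stricter dendritic cell exclusion and have support beyond dye.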